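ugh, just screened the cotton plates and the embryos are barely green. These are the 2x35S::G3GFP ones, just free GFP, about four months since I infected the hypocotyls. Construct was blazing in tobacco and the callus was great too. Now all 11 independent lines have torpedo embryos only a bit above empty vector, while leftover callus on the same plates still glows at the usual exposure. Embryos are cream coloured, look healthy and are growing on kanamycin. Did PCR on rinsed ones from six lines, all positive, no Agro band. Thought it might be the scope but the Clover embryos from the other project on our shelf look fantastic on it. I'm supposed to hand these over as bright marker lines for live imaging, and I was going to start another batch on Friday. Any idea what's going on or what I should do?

My best bet is G3GFP itself. It can be bright in tobacco and cotton callus, then fade as embryos form, while Clover and sfGFP stay bright. The reason is unknown. 2x35S can drive strong signal in cotton somatic embryos, and silencing is unlikely across 11 independent lines whose callus still glows.

1. Check the Clover construct's promoter and targeting today, and compare torpedo embryos at fixed settings. Bright, free Clover under 2x35S points strongly to G3GFP. Otherwise the promoter, leader or localisation could contribute.
2. Keep the lines and germinate some embryos, but don't count on signal returning in cotyledons and roots. Hold the handover until you've checked the stage they want to image.
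3. If still unclear, compare embryos and callus by RT-qPCR. Low transcript points to expression, while similar levels point to the protein or optics.

I wouldn't repeat this construct on Friday. Borrow the Clover plasmid, or swap Clover or sfGFP into your vector, keeping 2x35S. Transform embryogenic callus if available to save months, and choose the new lines by their brightness as embryos.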